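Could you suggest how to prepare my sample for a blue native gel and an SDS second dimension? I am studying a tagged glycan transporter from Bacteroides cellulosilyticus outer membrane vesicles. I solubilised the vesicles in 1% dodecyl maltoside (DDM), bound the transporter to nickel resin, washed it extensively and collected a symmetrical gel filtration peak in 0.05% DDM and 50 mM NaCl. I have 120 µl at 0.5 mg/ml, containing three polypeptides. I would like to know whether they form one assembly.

You can add dye and load this sample as it is.

Extra preparation becomes useful when a whole vesicle extract goes onto the gel after nothing more than a clearing spin. Such extracts can smear, possibly because they contain all the dissolved membrane lipid, and dilution in 0.5% DDM followed by reconcentration on a 100 kDa filter can help. Your transporter has been washed on resin and passed through gel filtration, so the bulk lipid has already been left behind. Further washing would risk losing protein or loosening a subunit.

1. Spin an aliquot for ten minutes at about 20,000 × g and 4 °C to remove any aggregates.
2. Prepare two 20 µl samples, each holding about 5 µg of protein in native sample buffer with glycerol. Maintain DDM at 0.05%.
3. Just before loading, give each 0.5 µl of 0.5% Coomassie G-250, which is about a quarter of the detergent by weight.
4. Run them cold on a 4–16% native gel with blue cathode buffer, beside native markers.
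5. Stain one lane. Cut out the other and soak it for about 20 minutes in SDS sample buffer with reducing agent.
6. Lay that strip across an SDS gel, run it and use a sensitive stain.

If the three polypeptides lie on one vertical line beneath a single native band, they are migrating together, which supports one assembly. If one lies elsewhere, it may be a copurifying protein or a subunit released during electrophoresis. A polypeptide found both in the shared column and at a lower native mass suggests partial dissociation, in which case try less dye in the cathode buffer.

Avoid deducing subunit numbers from the ladder alone. Bound detergent and dye make membrane complexes run differently from soluble standards, so the apparent mass is only a guide.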